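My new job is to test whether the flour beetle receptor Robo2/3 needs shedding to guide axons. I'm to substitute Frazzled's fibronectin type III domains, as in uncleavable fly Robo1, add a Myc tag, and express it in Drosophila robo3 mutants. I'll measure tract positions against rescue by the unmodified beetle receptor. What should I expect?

What catches my eye is a multi-domain edit, taken from a relative, standing in for the loss of one reaction. Structure is seldom devoted to a single task, so the phenotype may include damage elsewhere. An influenza polymerase mutant chosen for lost RNA-cap binding also lets go of a host enzyme, which is probably partly why it moves faster.

My chimera might let go of a partner as well. I'd tentatively expect weaker rescue, which would tempt me to declare shedding necessary.

Fly Robo3 gives me a specific suspect. In cultured cells, this swap fails to reduce its cleavage and costs it detectable binding to RPTP69d, a partner that increases its surface abundance. Whether the beetle protein follows suit needs testing. I'll blot cells and medium to see whether and where it is cut, and check whether it binds RPTP69d. Then I'll alter a few residues around the site, making flies only if cleavage falls while Slit binding and any RPTP69d binding and surface response survive.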